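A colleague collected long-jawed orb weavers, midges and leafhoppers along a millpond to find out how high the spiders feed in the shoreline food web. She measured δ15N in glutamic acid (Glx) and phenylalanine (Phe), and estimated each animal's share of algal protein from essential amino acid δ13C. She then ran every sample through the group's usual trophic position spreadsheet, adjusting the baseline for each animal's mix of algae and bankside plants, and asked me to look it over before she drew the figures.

Running every animal through one equation is the natural first move, and it suits the insects. However, it assumes that each trophic step widens the Glx−Phe difference by about 7.6‰. Spiders appear to add only about 1.9‰, so her sheet puts them about 0.75 too low. A spider eating strict herbivores would score 2.25 instead of 3.

Changing the divisor to 1.9 would not help, since the steps below the spider fractionate normally. The spider rows need a formula that counts the last step separately:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

Her baseline can stay as β_mix = 3.4f − 8.4(1 − f), where f is the share of protein from algae rather than C3 plants. After recalculating, she should check that the spiders sit about one level above their diet-weighted prey.

She should also mention that the 1.89 is thinly supported, especially for web builders. Revising it would move all her spiders together and leave the differences among them intact.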